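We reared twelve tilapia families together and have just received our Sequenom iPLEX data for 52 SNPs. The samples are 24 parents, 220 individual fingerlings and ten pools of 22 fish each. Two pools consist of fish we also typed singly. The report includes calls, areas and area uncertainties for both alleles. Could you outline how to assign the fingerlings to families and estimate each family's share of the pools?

I recommend subtracting each peak's area uncertainty before calculating proportions, then calibrating pools against all three genotype means. Raw ratios scatter homozygotes because absent alleles often receive small areas, probably from baseline noise. Subtraction can tighten those clusters considerably while scarcely shifting heterozygotes.

1. For every fish and pool, calculate x = area_A − uncertainty_A and y = area_B − uncertainty_B.

2. Record assays with x + y below about 3 as missing. Inspect uncalled assays to tune this threshold, retaining those with adequate signal. Set any remaining negatives to zero.

3. Compute the B-allele proportion, p = atan2(y, x)/(π/2), in radians.

4. At each SNP, estimate the mean and standard deviation of p for AA, AB and BB from all called individuals. Plot sqrt(x² + y²) against p before and after subtraction. This check matters because the evidence covers only cluster appearance on one panel, and the angular scale has no demonstrated advantage over a simple ratio.

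5. For each fish, evaluate the three normal densities at its p and divide by their sum. Use these genotype probabilities for parentage.

6. For pools, interpolate linearly through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping outside. If BB fish average 0.78, a pool reading 0.78 is essentially all B, which a heterozygote-only correction would miss.

7. Fit pool frequencies to parental mean frequencies by nonnegative least squares, and rescale contributions to total one. Weight each SNP by (m₁ − m₂)²/(s₁²/n₁ + s₂²/n₂), using the means, standard deviations and counts of the two clusters bracketing the pool. Expect rough shares with this many SNPs and families.

8. Compare your two reference pools with their members' allele counts, looking especially for rare alleles erased by subtraction.

9. Repeat parentage with a 1% genotype error rate, since tight clusters can let one conflicting SNP overturn an assignment. Neither error model is known to be better, but allow for error if heterozygotes sometimes lose a peak entirely.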